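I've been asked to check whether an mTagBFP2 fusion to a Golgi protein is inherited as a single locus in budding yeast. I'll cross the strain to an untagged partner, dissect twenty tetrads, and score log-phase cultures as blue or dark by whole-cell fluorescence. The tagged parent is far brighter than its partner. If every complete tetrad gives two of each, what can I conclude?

Autofluorescence comes to mind first, but the brightness gap settles that.

I am relying on one fusion, and tags can alter their carriers' interactions. A fluorescent degradation tag on a Toxoplasma kinase can hinder the parasite's movement before induction, probably through bulk. My own tag often gives yeast fusions a false plasma membrane ring, unpredictably and for unknown reasons.

That misleads only when the answer depends on location. Rings may well appear here, but a ringed cell still has to carry the gene, and I am scoring fluorescence anywhere in the cell.

I'll dissect and score as planned. Consistent two-to-two segregation will support the conclusion that the fusion is inherited at a single locus.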